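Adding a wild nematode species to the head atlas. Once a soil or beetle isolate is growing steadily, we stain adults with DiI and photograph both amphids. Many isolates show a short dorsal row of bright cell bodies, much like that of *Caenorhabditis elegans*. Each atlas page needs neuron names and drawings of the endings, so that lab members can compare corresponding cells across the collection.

1. Number the cells before naming them, because matching patterns can contain different neurons. The dorsal trio is ASK, ADL, ASI in *C. elegans*, but most likely ADF, ASK, ADL in *Pristionchus pacificus*. Neither map can simply be transferred.
2. Trace the axons, since their routes give evidence independent of which cells absorb dye. Give this step the most time. A candidate ADL bypasses the amphid commissure and branches dorsally and ventrally after entering the nerve ring laterally.
3. Map neighbors around that anchor, including unstained cells, because a homolog may be present without filling.
4. Record DiO separately, as the dyes can select different cells. Use reporters only once characterized in that species, since promoter activity also changes.
5. Draw endings after assigning identities, because cilium number can differ. In *P. pacificus*, ADL has one rather than two, while the trio's anterior cell has two on a bulbous base.
6. State the life stage and mark names as provisional. Dauers may stain differently, and anatomy does not demonstrate function.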